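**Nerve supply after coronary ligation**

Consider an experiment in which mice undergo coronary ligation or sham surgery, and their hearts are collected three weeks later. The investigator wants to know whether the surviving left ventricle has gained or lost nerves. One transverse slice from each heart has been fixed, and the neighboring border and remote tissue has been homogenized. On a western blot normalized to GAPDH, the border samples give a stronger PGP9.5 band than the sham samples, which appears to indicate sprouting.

The band cannot support that conclusion. PGP9.5 is the deubiquitinase UCHL1, and most of it in healthy mouse myocardium, roughly three quarters, belongs to cardiomyocytes. Infarction raises myocyte expression, most strongly at the border but also in remote muscle.

The fold change on a blot is R = fN + (1 − f)M, where f is the baseline neuronal share, N is the neuronal fold change and M is the fold change in other cells. Suppose that f is 0.2. If half the nerves disappear while other expression doubles, R is 1.7. Even with the muscle unchanged, the same loss gives 0.9. The blot thus fails in healthy hearts as well, whatever the loading control.

Measure innervation in the fixed slices, which should always be reserved before homogenization.

1. Label sections for PGP9.5, cardiac troponin T and an independent nerve marker, either tyrosine hydroxylase for sympathetic fibers or vesicular acetylcholine transporter for cholinergic ones.
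2. Match border and remote fields to sham fields by location, depth and orientation.
3. Set thresholds against the myocyte signal in every group, and retain only fiber-shaped profiles lying outside myocytes. Whole-field intensity has the same defect as the blot.
4. Calculate fiber area over myocardial area. For each region, average per heart and divide by the sham mean.
5. Report myocyte size, because hypertrophy lowers density without removing fibers.
6. Verify that bright border myocytes are excluded from the masks and that the independent marker agrees.

Where only lysate survives, tyrosine hydroxylase normalized to total protein gives sympathetic marker abundance, which also depends on expression per fiber. Describe the original band as total myocardial UCHL1.

The myocyte share is approximate, resting on limited evidence from young adult mice. Denervated or cell-specific knockout tissue can establish the source of a bulk signal in another model.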